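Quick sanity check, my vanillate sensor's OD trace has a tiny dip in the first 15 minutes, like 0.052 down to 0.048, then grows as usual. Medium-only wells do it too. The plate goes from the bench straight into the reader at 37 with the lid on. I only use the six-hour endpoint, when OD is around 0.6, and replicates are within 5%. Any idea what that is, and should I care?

That's almost certainly the plate warming up, and you don't need to worry about it. A room-temperature plate and lid can fog slightly in a 37 °C reader and then clear, and small bubbles disappearing can add to the effect. Since the medium-only wells do it too, it isn't your cells.

A shift of 0.004 is under 1% of your endpoint and well inside your replicate spread, so carry on as you are. Just subtract the medium-only wells read at six hours, rather than using the time-zero reading as your blank.

If you ever want growth rates from these traces, drop the first 20 minutes or prewarm the plate and lid.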